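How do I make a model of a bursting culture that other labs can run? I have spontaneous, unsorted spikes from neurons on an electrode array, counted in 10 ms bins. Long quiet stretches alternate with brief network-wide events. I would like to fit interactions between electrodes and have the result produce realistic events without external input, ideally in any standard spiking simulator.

The usual starting point is a Poisson GLM with an exponential link. It can predict the next bin well and still fail to burst by itself. Try this instead.

1. Set the mean count to λ = λmax/(1 + exp(−H))^γ, where H is bias plus filtered spikes minus adaptation. Fit λmax and γ along with the couplings. Saturation lets strong excitation hold a high state.
2. Use a negative-binomial likelihood, with variance λ + λ²/r. Fix r near the mean count dividing quiet from bursting. Five times the median electrode's mean count is a reasonable start.
3. Replace self-history filters with variables following c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count. Fit about five timescales and gains, shared across electrodes, to provide recovery after bursts.
4. Let the model run on its own output. Compare burst duration, size, spacing and electrode recruitment order with your data.
5. Ship the count distribution too. In a Poisson simulator, draw g from Gamma(shape r, scale 1/r) separately for each electrode and bin, then sample Poisson(gλ). The match is exact.

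Take most care over the last step. You might assume the extra variance merely triggers bursts, but it is concentrated within them and seems chiefly to finish them. Near saturation, big counts barely raise the drive, while stretches of zeros can extinguish it. Anyone running your parameters with plain Poisson draws should expect frequent, prolonged bursts. Anyone refitting under Poisson should expect very few, apparently because the new couplings cannot sustain the high state.

Support for this is narrow and qualitative, and stimulated networks are untested. The effect should shrink if λ remains far below r or adaptation ends bursts unaided. If a recipient cannot add the gamma draw, simulate both samplers yourself and report the differences you measure.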